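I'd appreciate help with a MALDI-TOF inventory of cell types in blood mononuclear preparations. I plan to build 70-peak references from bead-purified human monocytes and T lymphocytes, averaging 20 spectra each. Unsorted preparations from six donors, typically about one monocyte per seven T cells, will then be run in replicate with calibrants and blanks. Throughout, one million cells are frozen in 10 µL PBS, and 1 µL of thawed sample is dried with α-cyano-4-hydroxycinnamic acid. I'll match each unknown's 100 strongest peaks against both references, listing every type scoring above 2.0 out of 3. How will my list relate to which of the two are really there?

Let's follow the cells to the target and see whether any step could hide the monocytes. The beads and their antibodies touch only our references, but beads give no protein fingerprint themselves and intact antibodies lie far above the usual mass window. PBS adds sodium adducts and some suppression to references and unknowns alike. Freezing breaks membranes, but we don't wash afterwards, so both cell types' proteins stay in the tube. The matrix solution then favours small, abundant, easily ionised proteins, which compete for charge.

That competition is our main concern, since T cells outnumber monocytes sevenfold. However, what competes is protein. A monocyte has roughly two to four times the protein of a resting T cell, so monocytes supply something like a quarter to a third of the pair's material. We have around ten thousand of them per spot, rich in readily detected proteins such as S100A8 and S100A9. Their weak peaks may disappear, but their strong ones should survive.

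Would enough survive to score? We keep 100 peaks against references of 70, and those references overlap through common proteins such as ubiquitin, thymosins and histones. There is therefore room for much of both patterns, and passing does not require a complete match. To lose monocytes, we would have to push many of their stronger peaks off the list, which is more plausible in an unusually monocyte-poor donor. Conversely, shared peaks alone might pass an absent type, although these lineages should differ enough to prevent that. Scoring our pure spectra against the opposite reference checks this without extra samples.

We should therefore expect the list to name both monocytes and T lymphocytes, correctly, with scores lower than those of pure cells and possibly close to 2.0. It won't give their proportions or report B and NK cells, for which we have no references.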